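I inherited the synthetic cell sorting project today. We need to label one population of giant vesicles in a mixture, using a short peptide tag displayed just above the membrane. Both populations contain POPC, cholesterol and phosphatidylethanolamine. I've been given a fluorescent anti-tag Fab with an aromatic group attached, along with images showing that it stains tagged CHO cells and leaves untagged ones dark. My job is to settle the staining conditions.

My instinct is to copy the cell protocol, but CHO cells have a sugar coat that probably keeps the aromatic group off their lipids. Our vesicles have none. Worse, cholesterol and phosphatidylethanolamine both favor nonspecific attachment, probably through their small headgroups. I could end up labeling both populations.

I'll build DSPE-PEG2000 into both, working out the amount on untagged vesicles first. I'll cover 0–5 mol%, stain at 250 nM for 15 minutes, and score equatorial membrane brightness over background for at least 20 vesicles each. I want the first level where the conjugate drops to the plain Fab's reading, ideally near 1. I expect around 3%, but that figure is thinly supported and our mixture could differ.

Then I'll add anchored tag before electroformation, at one per 250 lipids. With both Fabs, I'll compare tagged, untagged and alanine-mutant vesicles, keeping tagged PEGylated POPC as my positive control. I won't mix the populations until only the intact tag lights up, as it does on cells.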